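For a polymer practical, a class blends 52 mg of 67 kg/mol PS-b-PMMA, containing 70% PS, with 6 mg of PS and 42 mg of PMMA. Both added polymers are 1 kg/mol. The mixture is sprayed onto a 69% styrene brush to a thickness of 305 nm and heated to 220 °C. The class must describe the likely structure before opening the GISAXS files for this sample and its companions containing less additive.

Question 1: Which morphology should form?

Lamellae are likely. Total PS is (52 × 0.70 + 6)/100, or about 0.42, below the transition range of roughly 0.46 to 0.60. The homopolymer fraction, 0.48, is a little short of where PMMA-rich blends disorder.

Question 2: Does the PS-rich brush make the layers lie down?

Probably not, although neat lamellae need 55 to 60% styrene to stand. Nearly half this sample consists of tiny chains whose ends are thought to draw them to the wall. Flat layers would bar the large PMMA homopolymer population from it, while vertical layers accommodate both additives. Predict mostly vertical lamellae through the entire thickness. The same reasoning makes cylinders lie down in blends richer in PS.

Question 3: What would confirm the prediction?

Locate q* by following the primary peak through the companion samples, then seek in-plane peaks at its integer multiples without a ring. Add cross-sectional microscopy, since the beamstop can conceal horizontal layers. The mechanism is unproven, so test other brushes or longer homopolymers directly.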